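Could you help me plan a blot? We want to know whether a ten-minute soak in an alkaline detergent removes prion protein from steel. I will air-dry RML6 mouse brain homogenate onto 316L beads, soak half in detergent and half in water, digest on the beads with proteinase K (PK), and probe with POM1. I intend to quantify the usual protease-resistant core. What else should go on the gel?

Add beads coated with uninfected brain, and widen what you quantify. On these beads, prion protein survives PK as weaker bands at the undigested positions. If you measure only a core 6–8 kDa smaller, you will dismiss real contamination as failed digestion.

Dry, soak and rinse the uninfected beads exactly like the infected ones, in both the detergent and water arms. Under your usual prion containment, apply 20 µL of phosphate-buffered saline with 25 µg/mL PK directly to the beads for 30 minutes at 37°C and 1,100 rpm. Blot every bead group and both undried homogenates, with and without PK.

Check that water-soaked uninfected beads give a strong signal without PK, that PK clears all uninfected beads, and that free infected homogenate shifts. If uninfected bands survive or the shift fails, adjust the digestion and repeat. If water-soaked infected beads are blank, check coating and recovery first.

Report a blank detergent lane as undetected protein, since it does not prove loss of infectivity. With the controls in order, count every surviving prion protein band on infected beads as residual contamination.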